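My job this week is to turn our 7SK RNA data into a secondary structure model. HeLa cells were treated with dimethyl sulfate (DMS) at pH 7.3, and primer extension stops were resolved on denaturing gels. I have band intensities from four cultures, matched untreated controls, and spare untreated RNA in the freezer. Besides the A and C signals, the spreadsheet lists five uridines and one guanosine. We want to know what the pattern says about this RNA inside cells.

Before masking anything, I must record which U and G stops exceed the controls across cultures and give them their own color in the profile. Those uridines could be pseudouridines, which sequence as U but seem more reactive toward DMS. Deleting them loses that clue, while bending the model around them could invent a fold. The evidence is limited and labs disagree, so I'll test the idea on our RNA.

The folding program gets A and C restraints, with G and U marked missing in that file alone. Meanwhile, I'll look up the five uridines among known modification sites.

For the test, I'll incubate about 30 micrograms of the untreated total RNA with the carbodiimide CMCT at 0.17 M in denaturing urea-bicine-EDTA buffer near pH 9, for 10 minutes at 37 °C. After precipitation, it gets four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Ordinary G and U lose their adducts, while pseudouridine N3 keeps its own.

I'll run primer extension beside a control without CMCT. Stops throughout G and U would suggest incomplete reversal, and positions with strong natural stops stay unassigned.

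Signal in both assays probably means accessible pseudouridine. CMCT alone suggests pseudouridine shielded in cells, and DMS alone may mean ordinary uridine in an unusual environment. A silent U proves neither pairing nor lack of modification. If I write up before mapping, I'll call the sites possible pseudouridines and give local environment as the alternative.

For further support, I can probe an unmodified 7SK transcript beside identically refolded cellular RNA, looking for bands unique to the latter. Refolded cellular RNA alone won't decide it, since its pseudouridines remain.

The guanosine stays in the figure too, because it might respond to protein binding in later comparisons.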